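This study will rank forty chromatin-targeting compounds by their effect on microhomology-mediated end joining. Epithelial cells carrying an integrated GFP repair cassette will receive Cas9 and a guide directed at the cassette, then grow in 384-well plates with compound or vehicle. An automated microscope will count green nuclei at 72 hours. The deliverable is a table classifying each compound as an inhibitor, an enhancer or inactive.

**Background assessment.** Every compound and vehicle will also be plated without Cas9, at matching concentration and exposure. These wells will be analyzed first. A compound that generates GFP independently of the nuclease could appear inactive despite inhibiting repair. Replication, delivery normalization and reference inhibitors cannot detect this. Its frequency is unknown, so no compound is exempt.

**Decision rule.** Compounds with unchanged background will be ranked against vehicle. Those raising it appreciably relative to the Cas9-induced signal will be classified as confounded. Background-subtracted values will be marked approximate because additivity is uncertain.

**Retesting.** Confounded compounds will be applied about two hours before transfection with non-replicating reporters linearized in vitro, with intact reporters in parallel for each treatment. Flow cytometry at 24 hours will include a cell cycle check. F will equal reporter-positive count times mean intensity, divided by the corresponding product for a transfection marker. We will compare percent repair, 100 × F(cut)/F(intact), with vehicle.

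**Reporting.** Plasmid results will be listed separately as supporting evidence, since chromatin, replication and exposure differ between formats.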